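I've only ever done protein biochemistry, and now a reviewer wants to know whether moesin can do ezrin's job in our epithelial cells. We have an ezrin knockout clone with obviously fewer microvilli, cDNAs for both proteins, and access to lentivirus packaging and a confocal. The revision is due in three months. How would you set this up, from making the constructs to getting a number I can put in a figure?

Make stable knockout pools expressing moesin, ezrin or empty vector, and compare their microvilli with parental cells carrying empty vector. Ezrin is the essential benchmark, because it shows your clone can be rescued.

Clone both cDNAs untagged into the same puromycin lentiviral vector, and use these for the figure. Tags can affect ERM autoinhibition, and a tagged moesin might do its own job yet fail at ezrin's, so a negative answer needs untagged protein. Make versions with a small C-terminal HA tag alongside, so one HA blot lets you calibrate your ezrin and moesin antibodies against each other. Transduce at a few virus dilutions with 8 µg/mL polybrene, and start selection after 48 hours at a dose that kills untransduced cells, often 1 to 2 µg/mL. Blot ezrin and total moesin, and choose pools with ezrin near parental levels and a matching amount of added moesin. Allow five weeks for this.

Grow cells to equal confluence, fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton, and stain with phalloidin and an antibody specific for ezrin or moesin. Collect apical stacks with a 63x oil objective at 0.3 µm steps, keeping settings constant. Practice on parental and knockout cells while cloning.

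With filenames blinded, count microvilli per apical area in about 30 cells per condition, or score the percentage of 100 cells with dense microvilli if they're too crowded. Plot the means of three independent experiments. Moesin matching ezrin at comparable expression supports substitution, while rescue only at higher levels suggests it's less effective. If well-expressed, untagged moesin fails where ezrin succeeds, that supports an ezrin-specific role.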